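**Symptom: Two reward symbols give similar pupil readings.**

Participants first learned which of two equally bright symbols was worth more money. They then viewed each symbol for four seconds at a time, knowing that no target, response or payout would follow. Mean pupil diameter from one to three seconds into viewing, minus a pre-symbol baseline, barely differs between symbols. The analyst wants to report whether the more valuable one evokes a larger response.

**Possible cause:** Averages can miss an effect when people gear up just before an expected target, because the sluggish pupil has barely started to widen. That case calls for measuring how fast it dilates around target onset.

**Diagnosis:** These viewers had nothing to get ready for. Their response begins with the symbol, and the averaging period gives it time to develop.

**Action:** Keep the baseline-corrected means. Calculate each participant's difference between symbols, and report the group average with its confidence interval, which shows how large an effect remains plausible.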